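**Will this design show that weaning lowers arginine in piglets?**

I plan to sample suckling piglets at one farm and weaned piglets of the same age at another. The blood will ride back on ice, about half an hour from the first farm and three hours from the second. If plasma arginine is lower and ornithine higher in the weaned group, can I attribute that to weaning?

**Best answer:** You can't yet, because both farm and travel time differ between groups. In mice, some blood iced for about two hours shows very low arginine and high ornithine, probably from the holding. For pigs, that is a risk to check.

Sample both groups at each farm. Spin EDTA blood there immediately, quick-freeze the plasma and store it at −80°C. If you must transport blood, first compare immediately processed and transported halves of several draws per group, assayed together. Proceed only if each pair's gap is small relative to the weaning effect sought.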